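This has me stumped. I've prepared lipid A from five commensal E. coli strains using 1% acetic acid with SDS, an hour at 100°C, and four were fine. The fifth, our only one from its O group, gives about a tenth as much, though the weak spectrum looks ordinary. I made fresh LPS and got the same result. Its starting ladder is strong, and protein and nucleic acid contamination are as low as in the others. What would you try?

I'd first check whether the fifth LPS is being cleaved. One strain can resist conditions that suit its relatives, possibly because its core differs, and intact LPS barely shows in the spectrum. Its O-antigen could also affect dispersal or recovery, or simply account for more of its weight. Run equivalent amounts before and after hydrolysis on a silver-stained gel, beside a good strain, and keep every fraction.

- If the ladder survives, release is incomplete, which is my best bet. Check the mixture's pH against the good strain's, because an acidic O-antigen and its counterions can buffer weak acid. Match the pH, dilute to 1 to 2 mg/mL, sonicate and compare one, two and three hours, watching for phosphate loss. If the ladder persists, raise both acid and SDS to 2%, then 4%, sampling hourly for about four hours. Use the mildest conditions that remove it. Since harsher treatment can damage lipid A, run a good strain under both conditions, and confirm the fifth's spectrum on independent LPS by a second method, such as 1 M acetic acid at 100°C for 1.5 to 4 hours.
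- If the ladder disappears, look for losses during cleanup. Extract the washes and any interface with chloroform, methanol and water at 2:2:1.8, then compare by TLC.
- If those fractions are empty, you may be weighing mostly long O-chains or capsule, which your purity checks would miss. Alcian blue before silver helps reveal acidic capsule. Ultracentrifuge to remove free polysaccharide, or start with five times more.

If you're judging yield only by the spectrum, do the TLC first, since residual SDS can suppress a normal sample's signal. Another acidified ethanol wash should help with that.

As a fallback, hydrolyse the insoluble residue from a single-phase Bligh and Dyer extraction of whole cells, bypassing LPS purification, though resistant LPS will still need the stronger conditions.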